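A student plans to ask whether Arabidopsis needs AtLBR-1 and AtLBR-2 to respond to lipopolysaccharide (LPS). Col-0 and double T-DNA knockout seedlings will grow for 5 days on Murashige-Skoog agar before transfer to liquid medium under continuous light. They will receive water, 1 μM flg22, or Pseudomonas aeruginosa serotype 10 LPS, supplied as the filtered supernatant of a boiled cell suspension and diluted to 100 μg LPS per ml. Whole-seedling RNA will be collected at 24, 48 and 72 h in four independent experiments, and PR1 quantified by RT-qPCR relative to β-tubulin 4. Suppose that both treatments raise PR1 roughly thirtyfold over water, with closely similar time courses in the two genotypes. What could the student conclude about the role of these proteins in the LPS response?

I first want to know what else is in that supernatant. Boiling releases flagellin, peptidoglycan fragments and other elicitors along with LPS, and filtration removes little beyond cells and debris. Denaturation won't disarm flagellin, because FLS2 recognises a short linear sequence, and flg22 itself comes from the P. aeruginosa protein.

Is there enough to matter? If LPS is roughly 3% of dry mass, 100 μg/ml represents about 3 mg of bacteria per ml, or around 10¹⁰ cells. One flagellum per cell, with roughly 20,000 subunits, gives about 300 nM flagellin. FLS2 responses begin below 1 nM and approach saturation at tens of nanomolar. Even if only a tenth were recovered, I would expect a nearly full response, and 1% would still be active.

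Both genotypes retain FLS2, so flagellin could drive PR1 to the same ceiling whether or not the mutant had lost LPS perception. The matching thirtyfold induction by saturating flg22 fits that explanation, although it doesn't prove it. Sampling over three days won't separate the two inputs.

I would conclude only that AtLBR-1 and AtLBR-2 are unnecessary for PR1 induction by flg22 and this crude extract at these doses and times. Their role in the LPS response remains untested. The student should repeat the comparison across a dose range of phenol-extracted, protease- and nuclease-treated, repurified LPS, including an fls2 line to check for residual flagellin and a lore line to check for the contribution of free 3-hydroxy fatty acids.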